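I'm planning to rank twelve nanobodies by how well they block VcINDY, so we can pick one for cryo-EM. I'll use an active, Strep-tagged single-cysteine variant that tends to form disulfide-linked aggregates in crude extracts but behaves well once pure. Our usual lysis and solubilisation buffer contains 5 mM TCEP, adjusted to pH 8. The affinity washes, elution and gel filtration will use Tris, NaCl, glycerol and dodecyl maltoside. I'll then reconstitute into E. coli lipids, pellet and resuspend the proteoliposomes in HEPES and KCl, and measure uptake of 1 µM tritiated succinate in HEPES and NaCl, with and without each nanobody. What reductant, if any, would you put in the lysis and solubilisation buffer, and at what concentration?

Your protein needs protection in the crude extract, where its cysteine can meet other thiols and oxidants, and stops needing it once pure. So the question is whether 5 mM TCEP does that job, and whether enough travels downstream to do harm.

The harm that would matter most is reduction of the nanobody disulfides. Some nanobodies have an exposed extra bond supporting their binding loops, so residual reductant could weaken them unevenly and scramble your ranking. But every buffer after solubilisation is free of TCEP. Even a mediocre affinity wash should dilute it a hundredfold, to 50 µM, and gel filtration should remove at least another hundredfold. Reconstitution, pelleting and dilution into the assay then take you to low nanomolar levels or less. Against nanobodies presumably used at around a micromolar, that is too little to matter, since each TCEP molecule breaks only one bond.

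Could it hitch a ride instead? TCEP is small and highly charged at pH 8, so it should not accumulate in detergent micelles or lipids. Anything trapped inside the liposomes would come from buffer that was already depleted.

Upstream, Strep-Tactin has no disulfides to lose and tolerates this concentration, and you have already dealt with the acidity of TCEP by adjusting the pH. It also oxidises slowly compared with a few hours of cold solubilisation. Dropping to 1 mM might work, but would trim your reserve at the one stage where you know there is a problem, without benefiting the assay.

The opposite worry is that the cysteine oxidises after the reductant is gone. Its good behaviour when pure argues against that, and at the low protein to lipid ratios usual for uptake, there should be few neighbours in each vesicle to crosslink with.

I would keep 5 mM TCEP, adjusted to pH 8, in the lysis and solubilisation buffer, and leave the later buffers without reductant as planned. Just add it fresh on the day. The carryover figures are estimates, but the margin is wide enough that I am very confident it will not affect which nanobody you pick.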